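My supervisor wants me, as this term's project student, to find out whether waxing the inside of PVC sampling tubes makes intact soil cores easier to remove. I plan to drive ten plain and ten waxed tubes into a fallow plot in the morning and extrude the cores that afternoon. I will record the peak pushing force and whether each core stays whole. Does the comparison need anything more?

These numbers come from soil gripping the tube wall as a plunger pushes it along. More friction and adhesion mean more force, and a greater chance that the core will crumble or compress. The wax is there to ease that movement.

I do remember that what covers the inside of a pipe can matter beyond handling. Soybeans raised in wick-watered sand and calcined clay are stunted in bare PVC and healthy in polyethylene sleeves. If I were growing a crop in these tubes, I would line them and check growth to maturity before going without. But my cores go in and come out on the same day, and no plant grows in them. I can judge the coating purely by how well it releases soil.

I will take the cores in neighboring pairs, assigning the waxed tube at random, so that texture and moisture are similar within each pair. I will keep depth and plunger speed constant, then compare the paired forces and count the intact cores. I am going ahead with plain and waxed tubes as planned.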